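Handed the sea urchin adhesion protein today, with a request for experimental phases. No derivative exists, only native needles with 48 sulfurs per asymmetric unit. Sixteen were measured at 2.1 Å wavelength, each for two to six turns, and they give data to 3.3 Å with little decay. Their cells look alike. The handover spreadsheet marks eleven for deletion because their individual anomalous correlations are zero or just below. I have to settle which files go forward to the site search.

All sixteen go forward for now. With Bijvoet differences near 1%, a useful crystal can easily look like noise alone, and deleting eleven would sacrifice most of my multiplicity.

What matters more is how I combine them. A routine AIMLESS job could leave scaling errors as large as the signal, and I would wrongly conclude that the needles were useless. I will check the indexing, then hand the unmerged files to phenix.scale_and_merge with I+ and I− kept distinct, so that they are scaled locally and weighted for their anomalous differences. I must confirm that minimum_datafile_fraction has not excluded the shorter runs.

I will judge the pooled result, hoping for a half-set anomalous correlation upwards of 0.6, I/σ well into three figures, and anomalous multiplicity of a few hundred. These are rough targets from thin evidence, so I will run a conventional merge alongside. A crystal leaves only if it proves non-isomorphous or omitting it clearly helps.

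After that come SHELXC, up to 10,000 SHELXD trials cut at d″/σ of about 1.35, and density modification on any standout solution.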